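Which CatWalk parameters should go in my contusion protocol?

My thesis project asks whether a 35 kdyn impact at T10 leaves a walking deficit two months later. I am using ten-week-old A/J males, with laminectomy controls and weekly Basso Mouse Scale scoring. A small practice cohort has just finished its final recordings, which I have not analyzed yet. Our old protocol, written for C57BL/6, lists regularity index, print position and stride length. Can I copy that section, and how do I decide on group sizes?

I would rewrite it, with girdle support as the primary outcome and four-paw support as the secondary one.

A/J mice look impaired on all three of your listed parameters without any injury. Expect short strides, abnormal print positions and a regularity index of around half. Against the customary 95–100%, even your controls would seem injured. Against those controls, your contused mice could seem recovered despite a real deficit. Support measures can pick up altered weight bearing even in an irregular walker.

Outcomes transfer poorly between strains. Print position and hindpaw base of support are reasonable candidates in C57BL/6, while diagonal support, print position and regularity suit BALB/c.

For your mice, proceed as follows.

1. Verify that each animal steps on its soles, since the analysis depends on that. After heavier impacts, around 60 kdyn, A/J mice usually cannot.

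2. Take the mean of three or more continuous runs per mouse.

3. Express support as 100 × time on the paw combination / total analyzed time. "Girdle" means that just the front pair or just the hind pair is in contact.

4. Treat the practice cohort as your pilot. Downgrade parameters on which controls resemble injured mice, and estimate the SD and group difference for girdle support.

5. Use n ≈ 16 × (SD/difference)² per group, which gives 80% power at two-sided α = 0.05. If the difference equals one SD, for instance, you need about 16 per group.

6. In the main cohort, compare with concurrent A/J controls, without presuming the direction of change.

7. See whether the effect holds after adjusting for speed, as slow walking alone raises multi-paw support.

8. Cross-check the Basso scores. A lasting open-field deficit with flat gait results points to an insensitive parameter.

This advice has a small evidence base, confined to young adult males at eight weeks. Let your practice cohort confirm it, and pilot again if you add females or earlier sessions.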